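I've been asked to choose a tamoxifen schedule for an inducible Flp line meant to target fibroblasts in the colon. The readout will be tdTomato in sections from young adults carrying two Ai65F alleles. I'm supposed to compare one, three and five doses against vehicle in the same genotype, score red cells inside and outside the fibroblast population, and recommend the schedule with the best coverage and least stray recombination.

The vehicle group looks like a sufficient control, but those mice still carry Flp. If they had red vessels, I would be tempted to blame recombinase activity without tamoxifen. Ai65F by itself labels many colonic vessels. That much is plain from imaging, even without a formal tally, and it could make me reject a perfectly good driver.

My first requirement is therefore mice with two Ai65F alleles and no Flp. I'll image their colons with exactly the settings used for the dosing groups, and include a wild-type colon for autofluorescence.

Next I'll score as driver activity only what is absent from the reporter-only sections. I should be able to distinguish vessels common to both from cells that turn red only when Flp is present. I won't be able to see additional recombination in vessels that are already red, so I can't certify those as untouched either.

Then comes coverage. I'll probe for the driver gene's transcript in labeled and unlabeled cells, keeping the tissue intact where I can. I want most red cells to be positive and few positive cells to be dark. Good performance in another organ wouldn't excuse me from this. With one copy of TRPA1-FlpO, Ai65F catches nearly all responders in intact vagal ganglia and few in dorsal root ganglia, although that may or may not carry over to a line like mine.

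If even the best schedule misses many cells, I'll use a second reporter to see whether the shortfall belongs to Ai65F. Confirmed misses would justify trying a homozygous driver. That's a gamble, so I'd repeat the probe test before treating dark cells as negative.

I'll request the reporter-only mice now. Vessels labeled only with Flp will be investigated as stray activity, and shared vascular label won't count against any schedule without independent evidence.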